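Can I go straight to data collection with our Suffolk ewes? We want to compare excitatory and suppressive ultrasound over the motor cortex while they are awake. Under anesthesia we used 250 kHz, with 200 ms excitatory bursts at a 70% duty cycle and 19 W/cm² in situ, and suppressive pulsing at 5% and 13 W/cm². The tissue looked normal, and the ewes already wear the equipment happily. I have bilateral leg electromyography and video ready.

Add a tolerance check first. Most of your ewes may toss their heads or jump at those intensities, however normal the tissue and however familiar the equipment. Scalp sensation is one possible cause, and a reaction doesn't necessarily mean pain.

Test the two schemes separately in every ewe, using five excitatory bursts or about ten seconds of suppressive pulsing. Whenever she reacts, drop the intensity and try again, until she is undisturbed. I would budget for roughly 5 W/cm² in situ for either scheme, around a third of what you have now, with the odd animal far lower. That estimate has a narrow evidence base, so trust your own observations over it.

Keep each ewe's final levels for her off-target controls, and randomize these with on-target and no-ultrasound sessions. Use the video to discard unrelated movement.

You can still detect suppression at such doses. During steady walking, look for contralateral amplitude to fall a few percent and recover within a couple of minutes. If excitation produces an obvious kick, suspect disturbance before claiming a motor response.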